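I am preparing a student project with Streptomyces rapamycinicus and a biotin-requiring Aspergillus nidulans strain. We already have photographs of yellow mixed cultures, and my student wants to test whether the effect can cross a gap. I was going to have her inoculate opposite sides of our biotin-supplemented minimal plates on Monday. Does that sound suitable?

Change the plates so that the fungus stays sparse. Even minimal agar produces thick growth that hardly colours, perhaps because the inducer is spread among too many cells. Have her pour phosphate-buffered agar with no added carbon or nitrogen and cut two 15 mm wells. She should fill the fungal well with your supplemented medium and the bacterial well with M79 agar, then inoculate each. Over about a week at 30°C, she should watch for yellow in the thin hyphae approaching the bacterium. The benefit is only qualitatively established, so keep an ordinary plate for comparison, and run the new layout with fungus alone too.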